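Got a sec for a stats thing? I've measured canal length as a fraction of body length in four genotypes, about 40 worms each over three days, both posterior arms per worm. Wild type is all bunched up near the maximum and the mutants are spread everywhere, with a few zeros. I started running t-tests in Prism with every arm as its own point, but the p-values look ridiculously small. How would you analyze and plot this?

Your p-values are too small partly because two arms from one worm aren't independent. Average them to get one value per worm. Worms scored on the same day also share conditions, and ordinary t-tests assume equal variances, which yours clearly lack.

For a straightforward analysis in Prism, I'd run Kruskal-Wallis on the worm averages, followed by Dunn's corrected comparisons for just the pairs you care about. Ranks cope reasonably with the ceiling and zeros, though with such different spreads you're testing whether one genotype tends to have shorter canals, rather than strictly comparing medians. Keep the zeros if they are real failures of outgrowth, and report medians with confidence intervals.

That test ignores day, so first plot each day separately and check that the differences hold in all three. If days shift noticeably, calculate each genotype's mean per day and run a repeated-measures ANOVA matched by day, with Dunnett's comparisons to wild type. It has less power, but asks directly whether the effect repeats. If you need to test a genetic interaction, use a mixed model in R that includes day and allows unequal variances.

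Plot every worm as a dot, colored by day, on an axis from 0 to 1. Add the median and interquartile range, and overlay larger symbols for the daily summaries. State in the legend that n is worms, from three independent experiments.

If many arms are missing altogether, also report the percentage of worms affected, compared by Fisher's exact test. Keep the individual arm measurements too, since averaging hides asymmetry, which a quick plot of left against right will reveal. And don't be alarmed if the p-values stay tiny, because with 40 worms and a strong phenotype they should.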